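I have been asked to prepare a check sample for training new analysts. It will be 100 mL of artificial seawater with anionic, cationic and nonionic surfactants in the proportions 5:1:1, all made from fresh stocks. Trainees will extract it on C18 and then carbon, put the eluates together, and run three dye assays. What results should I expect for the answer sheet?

Degraded stocks would be most people's first concern, but mine will be fresh.

I am less comfortable that each substance will be calibrated alone and measured in a crowd. Other ingredients can hold back a reaction, so success with a pure standard promises little. I remember that the DNA-cutting mix USER II works on free adapter but poorly in a completed ligation, probably because something unidentified comes along and inhibits it.

In my sample, the inhibitor is an ingredient I am adding on purpose. A fivefold excess of anionics can make cationics undetectable, so I should expect a very low cationic result or none, and I might fail a trainee who did everything correctly. The nonionic value is harder to forecast, since extraction losses lower it while cationics inflate it.

I need to rewrite the exercise so that the eluates never meet. C18 recovers mostly anionics and carbon mostly cationics, with nonionics in both. Trainees will dry each eluate, redissolve it in 4 mL of water and perform all three assays on each, adding the amounts only in the calculation. Cationics will probably still read low, since carbon recovers under half. I'll take the answer sheet's ranges from my own runs of this six-assay procedure.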